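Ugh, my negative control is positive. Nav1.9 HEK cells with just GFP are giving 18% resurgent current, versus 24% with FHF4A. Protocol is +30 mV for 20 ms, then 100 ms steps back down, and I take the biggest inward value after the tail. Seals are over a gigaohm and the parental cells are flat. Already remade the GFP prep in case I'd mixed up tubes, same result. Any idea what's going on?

Your GFP is probably fine, and you're measuring Nav1.9's own slow current. It builds over tens of milliseconds without any FHF, probably as window current, so your maximum picks it up.

Overlay the normalized GFP and FHF4A traces near −85 mV. Resurgent current peaks at about 2 ms and mostly fades by 25 ms, whereas a tail only decays. Reanalyse a fixed early window, say 4 to 8 ms, starting sooner if the GFP tails allow. Picking the maximum also counts noise, so compare charge. Report late current separately, since subtracting it would underestimate resurgence.

On your next cells, extend repolarization to 1 s, where the slow current should persist. Add direct steps to the same voltages without the prepulse, and try 100 ms at +30 if the tail intrudes. Match time after break-in, since Nav1.9 drifts.

Only the early hump that GFP lacks counts as resurgent. If there's none, confirm FHF4A expression, ideally by checking for long-term inactivation of Nav1.6 or Nav1.7.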